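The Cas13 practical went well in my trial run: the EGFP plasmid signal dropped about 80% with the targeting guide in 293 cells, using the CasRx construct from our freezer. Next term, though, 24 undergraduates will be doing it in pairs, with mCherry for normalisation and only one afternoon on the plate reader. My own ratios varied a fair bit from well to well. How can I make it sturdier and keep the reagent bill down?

I'd have students transfect from premixed DNA, since transfection is probably your main source of scatter. First, check raw mCherry in your trial or a quick repeat. CasRx cutting abundant EGFP RNA can also destroy bystander RNAs, lowering mCherry and distorting the ratio. If so, cut the EGFP plasmid five- to tenfold, or compare raw signals and teach the collateral effect.

- Seed about 15,000 to 20,000 cells per well the day before in black, clear-bottom 96-well plates. Poly-D-lysine helps 293 cells survive student pipetting.
- Start with 100 ng DNA per well, such as 40 ng CasRx, 40 ng guide and 10 ng of each reporter, all from single preps.
- Use linear PEI at 3 µg per µg DNA, which costs very little. Have each pair make one mix per condition, with 20% spare.
- Give each pair targeting, non-targeting and untransfected wells in quadruplicate. Twelve pairs fit on three plates, with PBS in the edge wells.
- Read at 48 hours in phenol red-free medium with fixed gains, subtracting untransfected background before calculating ratios.

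Check that your CasRx plasmid doesn't carry its own EGFP marker, as a common version does. Rehearse once with a novice, and transfect a spare plate yourself so that everyone has data. Pooling the class results will absorb most of the remaining noise.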